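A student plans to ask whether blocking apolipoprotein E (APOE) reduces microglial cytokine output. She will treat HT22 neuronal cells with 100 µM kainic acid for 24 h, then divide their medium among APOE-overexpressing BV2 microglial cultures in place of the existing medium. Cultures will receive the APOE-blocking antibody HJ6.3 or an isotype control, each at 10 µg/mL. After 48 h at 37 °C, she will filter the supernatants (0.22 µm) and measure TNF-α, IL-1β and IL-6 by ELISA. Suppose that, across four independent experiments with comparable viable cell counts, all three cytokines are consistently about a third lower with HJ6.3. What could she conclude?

If her conclusion proved wrong despite good controls, one place to look would be the medium transfer, since an ELISA cannot tell neuronal cytokines from microglial ones. However, she divides the same medium between both arms, so any carryover adds equally to each. That would shrink the percentage reduction rather than create it. To explain the result, HT22 cells would have to supply at least a third of each cytokine, and HJ6.3 would have to selectively remove or mask that share. Both are unlikely, as HT22 cells are generally weak cytokine producers compared with activated BV2 cells, and the antibody targets APOE. Assaying the transferred medium alone would establish the background.

Residual kainic acid also reaches the microglia, but again equally in both arms. It prevents her from attributing the stimulus specifically to neuronal injury, which is not her question. Comparable viable counts also argue against simple cell loss.

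She can reasonably conclude that blocking APOE with HJ6.3 lowers TNF-α, IL-1β and IL-6 output by about a third, relative to isotype, in APOE-overexpressing BV2 cultures exposed to this conditioned medium. Any neuronal carryover would make that a slight underestimate of the effect on microglial output.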